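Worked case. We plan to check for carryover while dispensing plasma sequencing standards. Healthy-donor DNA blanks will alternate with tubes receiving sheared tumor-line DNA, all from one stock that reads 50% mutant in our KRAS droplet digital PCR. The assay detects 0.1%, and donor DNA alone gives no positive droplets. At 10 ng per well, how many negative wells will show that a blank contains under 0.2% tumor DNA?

False-positive droplets are the obvious concern, but the donor DNA gives none.

We are, however, inferring a whole genome's abundance from one site. That fails when the material present does not display the marker in the assumed proportion. In patients, driver-negative plasma can carry substantial genome-wide tumor signal, possibly because the shedding cells differ from the biopsy or the assay fails on their DNA. Here there is no unknown source. Any carryover comes from a stock in which this very assay finds half the copies mutant, and dilution preserves that relationship.

We can therefore double the allele fraction as usual. A 0.2% tumor fraction means 0.1% mutant copies. At about 300 genome copies per nanogram, each well would average three mutant molecules and contain none with probability exp(−3), or 5%. Two wells reduce that to 0.25%. Run two per blank, and pass it if both are negative.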